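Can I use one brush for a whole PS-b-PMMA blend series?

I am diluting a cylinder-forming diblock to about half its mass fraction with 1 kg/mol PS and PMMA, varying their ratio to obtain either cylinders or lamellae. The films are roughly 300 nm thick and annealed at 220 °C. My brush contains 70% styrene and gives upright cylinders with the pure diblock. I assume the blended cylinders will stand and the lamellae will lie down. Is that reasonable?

Expect the reverse: horizontal cylinders and mostly vertical lamellae, potentially through the entire 300 nm.

Brush rules for pure diblocks leave out your short chains, which probably concentrate at the substrate because chain ends favor a wall. Lying cylinders let the PS matrix and PS homopolymer cover the styrene-rich brush, compensating for shutting out PMMA. Lamellar blends contain much more PMMA homopolymer, making its exclusion costlier, so the layers stand and both additives gain access.

To check, track the primary GISAXS position q* from lightly blended samples onward, since the brightest peak may be another reflection. Horizontal cylinders give a dominant in-plane peak near (√3/2)q*. Vertical lamellae give in-plane peaks at q*, 2q* and so on, without a ring. Take cross-sections too, because horizontal lamellae can hide behind the beamstop and hexagonal dots on a PS-rich surface can be spheres.

The evidence is limited to one copolymer, brush and thickness, and the enrichment is inferred. If you change the brush or use longer additives, determine orientation with that blend.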